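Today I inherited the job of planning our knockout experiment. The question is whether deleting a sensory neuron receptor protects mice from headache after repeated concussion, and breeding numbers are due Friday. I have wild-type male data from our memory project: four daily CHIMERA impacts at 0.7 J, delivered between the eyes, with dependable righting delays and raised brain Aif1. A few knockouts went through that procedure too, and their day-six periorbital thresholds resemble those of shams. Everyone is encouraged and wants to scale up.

An impact can knock a mouse out without making its face measurably sensitive. On this schedule, hits over bregma should lower periorbital thresholds substantially, but hits around 5 mm forward can leave them about normal, even though they land closer to the tested skin. Ours land well forward. Our apparently protected knockouts may therefore look just as wild types would. Righting and Aif1 cannot reassure me, because forward hits also delay recovery and activate glia.

I need wild types with allodynia before I can ask about protection, so this is my order of work.

1. I will ink the piston to document the current contact point, then set a bregma position using external landmarks and verify it the same way.
2. I will randomize wild-type males to sham, the current position or bregma. Energy stays at 0.7 J, and a blinded tester will measure thresholds six days after the final hit.
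3. I will fit threshold = sham mean + site effect and obtain a confidence interval for bregma minus forward.
4. I will seek confirmation from grimace scores near day five and trigeminal Egr1 near day seven.
5. If bregma delivers the phenotype, I will use its drop and variance to size a littermate experiment crossing genotype with sham or injury.
6. I will estimate protection as (wild-type sham − wild-type injured) − (knockout sham − knockout injured), with its interval. That only means protection if the wild types show a real drop.

Friday's numbers will have to be provisional. What is known about placement rests on little data, all from males at one behavioral time point, and the mechanism is untested. Forward hits could still cause spontaneous pain or sensitivity on other days. If we include females, I will pilot them too.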